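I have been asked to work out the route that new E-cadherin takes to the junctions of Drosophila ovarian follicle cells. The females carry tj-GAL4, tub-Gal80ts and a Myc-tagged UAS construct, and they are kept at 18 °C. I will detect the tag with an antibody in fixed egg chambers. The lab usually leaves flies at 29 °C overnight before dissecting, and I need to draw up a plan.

I should try two hours of warming first, alongside unshifted and overnight siblings. A night of synthesis would mix protein of many ages and obscure the route. Brief induction can reveal isolated cells whose tagged protein is still in the endoplasmic reticulum (ER), though I don't know whether follicle cells will oblige. I'll stain for Myc and Calnexin and image through the whole cell, trying a longer pulse if only overnight ovaries stain. Once unshifted ovaries are blank and pulsed ones show scattered cells with ER puncta, I'll return pulsed females to 18 °C and dissect at intervals.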